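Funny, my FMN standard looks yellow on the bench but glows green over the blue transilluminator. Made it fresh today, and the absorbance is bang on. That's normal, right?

Yes, that's completely normal. FMN absorbs blue light around 445 nm, so in room light the remaining transmitted light looks yellow. It also fluoresces green, peaking around 525 to 530 nm, and your blue transilluminator excites it very efficiently, so the glow dominates there. With the absorbance right too, your standard is good to use.

Just keep it in foil or an amber tube, cold for today or frozen in aliquots for later, because FMN degrades in blue light and more slowly in room light. A quick look does little harm, but if that tube sat on the transilluminator for several minutes, use an unexposed portion for quantitative work.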